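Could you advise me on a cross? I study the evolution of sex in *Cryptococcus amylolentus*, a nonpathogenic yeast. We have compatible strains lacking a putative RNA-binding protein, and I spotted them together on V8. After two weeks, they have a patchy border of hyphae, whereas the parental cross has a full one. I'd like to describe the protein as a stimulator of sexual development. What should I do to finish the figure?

A figure built on those borders could present an inhibitor as a stimulator. In *C. neoformans*, repressor loss can bring filaments by about 8 hours but a poorer border later, possibly because the response also ends sooner. The evidence is narrow and other labs' results are mixed, so you need to test whether your species behaves this way.

Start by finding a dilution at which your parental cross still makes hyphae from well-separated cells. Run it down a tilted slide bearing a film of V8 agar, keep it humid, and establish when hyphae first appear. The *C. neoformans* schedule of 8–9, 18 and 44 hours at 26°C may need considerable stretching.

Then compare both crosses with equal partner ratios, cell numbers and lighting, beginning just before parental onset. Divide hyphae by microcolonies in central fields of comparable density. Include each parent alone and your usual spots.

If the mutant leads and has more central hyphae, call the protein inhibitory. If it lags and has fewer, your interpretation is supported. Build the figure around those fields.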